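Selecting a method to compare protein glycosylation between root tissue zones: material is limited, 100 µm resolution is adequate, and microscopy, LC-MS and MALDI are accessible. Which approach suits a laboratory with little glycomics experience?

I'd choose MALDI imaging of released N-glycans. It needs only a few sections, comfortably reaches 100 µm and compares zones within the same root without extraction or labelling.

- Fix roots from at least three plants overnight in 4% formaldehyde, align them in agarose, embed in paraffin and cut 7 µm longitudinal sections. Unfixed frozen sections can give little or no signal.
- Dewax, rehydrate and steam for 30 minutes in citraconic buffer at pH 3. Dry without a water rinse, keeping the tissue acidic for the enzyme.
- Spray PNGase H+ in its acidic buffer, because PNGase F misses plant glycans with core α1,3-fucose. Start with two hours at 37 °C in a humid chamber.
- Apply CHCA at 7 mg/mL and image in positive mode, including a horseradish peroxidase spot and a section without enzyme.

Outline the zones on a micrograph and compare each glycan's share of the total glycan signal, since dense meristem cells give more signal overall. The best preparation can vary, so check this one on spare roots, ideally with a facility doing the spraying.

Imaging gives compositions, but not isomers or carrier proteins. LC-MS of dissected, pooled zones is better if you need those, and is the fallback if you have no sprayer. Microscopy with lectins or antibodies is better for wall O-glycoproteins such as extensins, or for radial layers in roots as thin as Arabidopsis, although it only reports broad glycan features.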